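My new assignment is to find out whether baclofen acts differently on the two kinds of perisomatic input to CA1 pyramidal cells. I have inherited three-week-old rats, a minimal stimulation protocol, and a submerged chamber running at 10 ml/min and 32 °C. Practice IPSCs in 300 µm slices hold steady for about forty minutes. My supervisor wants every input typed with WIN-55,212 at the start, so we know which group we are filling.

My instinct is to object that WIN never comes out. But that reputation comes from applications lasting ten minutes or more, and why would I need a plateau? I only want a yes or no. With our rapid perfusion, a short exposure can reverse unaided, which also spares me an antagonist sitting on the receptors.

So I'll take five minutes of baseline at one stimulus per 10 seconds, run 1 µM WIN for two minutes, and switch straight back. A sensitive input should sag to somewhere near 60% of its starting size. With so few sweeps, I must average them, keep the failures, and compare against baseline stretches of matching length.

About five minutes of ordinary solution should bring it back. That expectation rests on little evidence, so each cell has to show stable recovery, or it gets more washing or is dropped. Then come five minutes of 10 µM baclofen, read over minutes 3-5, and 5 µM CGP55845 to check for rundown. I mustn't turn down the pump or stretch the pulse for a prettier dip.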